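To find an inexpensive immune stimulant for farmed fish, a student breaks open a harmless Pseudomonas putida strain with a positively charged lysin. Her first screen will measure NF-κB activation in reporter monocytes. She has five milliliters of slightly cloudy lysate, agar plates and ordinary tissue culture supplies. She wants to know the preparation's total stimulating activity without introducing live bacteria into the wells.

**Why shouldn't she simply filter-sterilize it?**

A 0.22 µm membrane can remove all measurable activity, possibly by catching debris aggregated by lysin. She might discard a useful stimulant.

**What should she do instead?**

She should assay resuspended, unfiltered lysate once 100 µL, plated with the lysin neutralized, yields no colonies under conditions suited to her strain. Growth means she needs harsher treatment.

**How can she tell whether filtration matters here?**

Little is known across species, so she should also test a paired filtrate. A weaker response there means the unfiltered value is the one to use.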